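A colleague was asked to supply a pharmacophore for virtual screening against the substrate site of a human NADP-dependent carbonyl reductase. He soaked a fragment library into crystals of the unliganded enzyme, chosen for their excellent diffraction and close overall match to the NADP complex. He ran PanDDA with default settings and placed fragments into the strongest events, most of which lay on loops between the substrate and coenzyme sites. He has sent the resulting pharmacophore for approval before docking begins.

The pharmacophore should wait, because the poses behind it may be fitted to protein density. Without NADP, those loops can adopt different positions in different crystals. PanDDA detects any departure from its average map, and a good global superposition says little about local disorder.

He should compare the loops with the holo structure for absent residues, weak density and elevated B-factors, complete his reference model, and see whether solvent-only crystals produce the same events. Unless that background is clean, the main correction is to rescreen crystals grown with saturating NADP. His target is the substrate site, so it should stay empty while the coenzyme site is filled. Free NADP in the drop should exceed 19 times Kd, which gives over 95% occupancy by L/(L + Kd).

Since this strategy has had little systematic testing, he should confirm that the cofactor and loops withstand mock soaking, top up the soak if needed, and analyze about 40 solvent controls with a few fragments first. He can then rebuild the pharmacophore from clearly recognizable ligands and dock against the holo model.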